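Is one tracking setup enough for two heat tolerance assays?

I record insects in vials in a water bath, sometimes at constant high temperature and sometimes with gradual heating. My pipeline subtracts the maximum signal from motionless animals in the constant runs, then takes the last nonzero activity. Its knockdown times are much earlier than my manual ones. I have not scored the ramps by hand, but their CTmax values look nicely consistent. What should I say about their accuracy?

Say that they are unvalidated relative measures and that overestimation is the likelier bias.

Your pipeline makes two opposing errors. It misses faint twitches, which would explain the early knockdown times. It can also count bubbles, debris or flicker as movement, and it needs only one such event after coma to finish late. Long recordings in warming water probably produce artifacts that your static calibration never included, so the bias can reverse between assays. Consistency is no reassurance, because shared artifacts or the end of a recording can also cluster values.

To find out, take dead insects through a complete ramp and set a new threshold for each species. Plot live activity against measured temperature, and watch any endpoint well beyond the collapse. Above all, hand-score some ramp animals from every treatment, calculate automated minus manual values, and test whether the difference depends on treatment. Timing error multiplied by ramp rate gives the error in degrees.

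Support for the reversal is limited, and it may not occur with better filtering, so do not subtract a borrowed correction.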